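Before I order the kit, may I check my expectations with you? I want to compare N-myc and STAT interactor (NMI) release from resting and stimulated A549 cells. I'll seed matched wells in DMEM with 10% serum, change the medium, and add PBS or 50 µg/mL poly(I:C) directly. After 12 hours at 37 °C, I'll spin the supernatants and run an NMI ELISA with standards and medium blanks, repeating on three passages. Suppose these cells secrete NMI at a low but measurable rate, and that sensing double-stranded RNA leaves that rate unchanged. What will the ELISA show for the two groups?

You should see low but measurable NMI in both groups, above the medium blanks, with a poly(I:C)-to-PBS ratio close to 1 across your three passages.

The ELISA measures whatever has accumulated in the medium, so matched cell numbers secreting at the same rate for 12 hours should give the same concentration. What makes me pause is that NMI is mostly intracellular. If poly(I:C) ruptured cells, the leaked protein would stay in the supernatant after your spin and look just like secretion.

Would it rupture them here, though? Poly(I:C) can certainly kill A549 cells when it is transfected into the cytoplasm, but you're adding it directly to the medium. These cells respond weakly to it by that route and generally tolerate 50 µg/mL well, especially for only 12 hours in 10% serum. So I wouldn't expect appreciable extra lysis, and the little background death in any culture will be shared by both groups. The blanks take care of any signal from the serum, so your design is fine as it stands.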